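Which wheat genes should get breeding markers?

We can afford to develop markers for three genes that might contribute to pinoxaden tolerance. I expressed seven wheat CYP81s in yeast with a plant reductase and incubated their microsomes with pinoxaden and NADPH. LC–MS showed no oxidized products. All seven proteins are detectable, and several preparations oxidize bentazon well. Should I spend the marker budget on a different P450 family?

Hold the budget until you have fed pinoxaden to intact cultures. Some wheat CYP81s give no detectable product from it in microsomes, yet make small amounts in living yeast. The longer exposure may be why, but that is untested. Neither detectable protein nor bentazon turnover shows that your assay can reveal pinoxaden oxidation.

Induce dense cultures of all seven strains and an empty-vector strain, and incubate each with pinoxaden for 24 hours. Include a known pinoxaden oxidizer if you can get one, because only a positive control on that substrate, in that format, validates a blank. Compare the supernatants by LC–MS, looking closely for small oxidized-product peaks above the empty-vector background. Confirm them by accurate mass and fragmentation.

Any gene that gives product stays on your shortlist, although feeding provides no specific activity and does not prove tolerance in the plant. Without a working positive control, mark the remaining genes as unresolved.

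Don't move every future screen into cells, though. Nicosulfuron can fail the opposite way, so it should start in microsomes with NADPH.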